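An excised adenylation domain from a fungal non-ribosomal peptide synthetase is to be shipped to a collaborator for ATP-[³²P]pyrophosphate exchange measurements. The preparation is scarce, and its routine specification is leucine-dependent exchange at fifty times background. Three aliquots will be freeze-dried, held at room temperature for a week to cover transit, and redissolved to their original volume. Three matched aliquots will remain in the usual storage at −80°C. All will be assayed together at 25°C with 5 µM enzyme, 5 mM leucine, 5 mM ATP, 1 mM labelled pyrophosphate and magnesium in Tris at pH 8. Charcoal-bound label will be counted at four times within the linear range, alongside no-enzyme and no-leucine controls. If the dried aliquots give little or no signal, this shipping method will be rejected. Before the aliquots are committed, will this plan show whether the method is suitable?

Freeze-drying can unfold or aggregate a protein, and an excised domain may be especially fragile, but that is the damage I am trying to detect. My concern is whether anything else could produce a low signal, or hide a real loss, and so waste scarce enzyme on a wrong answer.

A bad batch of label, degraded ATP or poor charcoal recovery would lower the counts. Because the frozen aliquots are assayed at the same time with the same reagents, they would fall too, and I would know not to blame drying. Redissolving to the original volume keeps nonvolatile buffer components matched between the groups. If some protein fails to redissolve, my collaborator would suffer the same loss, so it properly counts against the method.

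Could the assay itself be unsuited to an isolated domain? Exchange needs only the reversible formation of leucyl-adenylate, with no carrier domain or product release, and this preparation routinely gives fifty times background. That leaves room to see even a tenth of the usual activity. Counts from free pyrophosphate carried over on the charcoal will appear in the no-enzyme control, and exchange unrelated to added leucine will appear in the no-leucine control.

With 5 µM enzyme, I would worry about a single late reading, since both a healthy and a badly damaged sample could reach isotopic equilibrium and look alike. Four points within the linear range remove that difficulty, because I can compare slopes. The high substrate concentrations could conceal a modest change in affinity, but drying is much more likely to reduce the number of working molecules, which the slopes will show. Three aliquots per group should distinguish substantial loss from handling scatter.

I do not know whether the domain will survive, and a pass will apply to about a week at room temperature. Within that scope, the test mimics the shipment and measures the very activity my collaborator needs. I would commit the aliquots with the plan unchanged.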